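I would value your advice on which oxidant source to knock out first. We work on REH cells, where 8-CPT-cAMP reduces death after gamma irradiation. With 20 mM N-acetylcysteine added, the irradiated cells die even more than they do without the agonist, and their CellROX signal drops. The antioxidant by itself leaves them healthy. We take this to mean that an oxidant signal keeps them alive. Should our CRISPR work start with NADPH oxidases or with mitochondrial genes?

Hold the guide order, because you may have no oxidant source to find. Death beyond that from radiation alone points to a toxic interaction, and N-acetylcysteine with 8-CPT-cAMP is lethal even to unirradiated REH cells. The CellROX drop shows that scavenging occurred, but it does not show why the cells died.

First, culture cells for 24 hours with vehicle, each compound and the pair, leaving out radiation. Excess death with the pair disqualifies your current comparison, and no correction will restore it.

Second, rebuild those four groups around 100 μM ascorbate, a scavenger that lacks this interaction. Allow one hour before adding 100 μM agonist and another 45 minutes before irradiating half of each group. Apply the same toxicity test to the new pair, and verify that CellROX still falls.

Third, express killing as 1 − (irradiated viability / corresponding unirradiated viability), and ask how much the agonist reduces it.

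Knockouts become worthwhile if ascorbate and another compatible scavenger both diminish that reduction. If protection survives effective scavenging, which is quite plausible, these data justify neither gene set.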